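Skimming, I would have called a mouse strong because it hangs from an upturned cage lid as long as a healthy one. Yet neurologically impaired mice can manage this, probably by staying still and anchoring their hind paws and tails.

I would have misread protein yield too. Bacteria can be engineered to put phosphoserine at a stop codon, but without the termination factor RF1, ordinary amino acids fill in when insertion fails. Plenty of protein appears, sometimes mostly unphosphorylated. Both measurements conceal a substitute.

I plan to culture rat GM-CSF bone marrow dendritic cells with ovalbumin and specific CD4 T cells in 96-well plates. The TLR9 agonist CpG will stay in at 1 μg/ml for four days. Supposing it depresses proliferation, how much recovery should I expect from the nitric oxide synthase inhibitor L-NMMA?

Again I am disabling one mechanism and watching an outcome that another could sustain. Arrest is my hang time, nitric oxide my grip, and prostaglandin E2 possibly my hooked paw. In mouse cultures, TLR7 and TLR9 agonists suppress through both mediators. I therefore suspect little recovery in rat cells, which could make me dismiss nitric oxide wrongly.

To find out, I'll run solvent, 40 μM L-NMMA, 10 μM indomethacin to block prostaglandin synthesis, and both, from setup. If the routes overlap, the pair should rescue far better than either drug. I won't equate rescue with adjuvant strength, though. Thin mouse evidence favours the agonist that suppresses less without drugs, so I'll also record uninhibited proliferation, nitrite and prostaglandin E2.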